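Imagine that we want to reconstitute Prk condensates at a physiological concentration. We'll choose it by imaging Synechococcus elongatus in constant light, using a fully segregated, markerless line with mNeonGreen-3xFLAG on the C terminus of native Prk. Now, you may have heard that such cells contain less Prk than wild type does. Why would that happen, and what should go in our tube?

They do contain less, about half, and untagged Gap2 falls as well. The insertion is the likely culprit, but we don't know how it acts. Perhaps cells make less fusion, or perhaps they degrade and secrete it. Either way, you divide the imaging concentration by the tagged-to-wild-type ratio.

Get that ratio from matched replicate cultures, blotting serial dilutions with anti-Prk and normalizing to total protein. While you wait, centre your titration on twice the imaging value, and include tubes at the uncorrected value and well beyond double.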